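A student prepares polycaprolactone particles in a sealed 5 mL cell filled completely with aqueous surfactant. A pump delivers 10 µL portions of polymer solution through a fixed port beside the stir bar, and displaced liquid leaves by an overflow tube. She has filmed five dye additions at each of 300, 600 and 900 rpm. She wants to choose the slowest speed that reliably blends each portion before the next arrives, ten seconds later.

**1. When would comparing speeds alone mislead her?**

It could mislead if drops fell through air. With adequate stirring, falling a few centimetres can shorten mixing as much as doubling speed, so height and speed need testing together.

**2. Does that apply here?**

No. Her feed enters a full cell through a fixed, submerged port, so nothing falls or lingers on a surface.

**3. How should she choose?**

She should compare speeds as planned, time each film until the colour is uniform, and take the slowest speed whose replicates all finish comfortably within ten seconds.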